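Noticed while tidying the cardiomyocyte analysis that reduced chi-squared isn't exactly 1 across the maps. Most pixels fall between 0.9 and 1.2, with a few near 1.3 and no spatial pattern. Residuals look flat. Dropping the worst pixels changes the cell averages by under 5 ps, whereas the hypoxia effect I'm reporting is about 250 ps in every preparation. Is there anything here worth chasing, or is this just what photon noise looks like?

That's what photon noise looks like, and there's nothing here worth chasing. Reduced chi-squared scatters around 1 even for a perfect model, with a standard deviation of roughly the square root of 2 divided by the square root of the degrees of freedom. With around 200 fitted time bins, that's 0.1, so most pixels between 0.9 and 1.2 and a few near 1.3 is unremarkable.

Flat residuals and no spatial pattern are the more telling checks, and removing the worst pixels moves your averages by under 2% of the hypoxia effect.

Keep those pixels and your current fit settings. Give the chi-squared range and the exclusion check in the methods, put a representative decay with its residuals in the supplement, and carry on writing it up.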